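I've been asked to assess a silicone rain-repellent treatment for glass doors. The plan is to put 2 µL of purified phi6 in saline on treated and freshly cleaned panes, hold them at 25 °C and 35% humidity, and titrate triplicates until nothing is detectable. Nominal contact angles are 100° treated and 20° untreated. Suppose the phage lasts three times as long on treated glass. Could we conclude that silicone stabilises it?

What leaves the pipette is the same in both arms, but what ends up on each square millimetre isn't. A surface that pulls liquid into a bead concentrates everything in it, and concentrated deposits keep their infectivity longer. No protective chemistry is needed.

Those angles imply footprints near 2.5 and 12 mm², so the silicone gets almost five times the density. On glass, a tenfold change in density is worth roughly fivefold in survival time. A threefold advantage is therefore about what I might get from geometry. I could say that a drop of this size stays infectious longer on a treated door, but I couldn't credit stabilisation by silicone.

Just noting the footprints won't rescue that claim. I need equal infectious units per wetted area. I'll confirm the areas from scaled photographs, then aim for 10⁴ units/mm², which means 2.5 × 10⁴ units on treated panes and 1.2 × 10⁵ on untreated ones, with a second set tenfold lower. I'll report doses and drying times, since this doesn't fully separate density from drying speed. Then I'll plot log survival time against log density, and suggest an effect beyond density only if the treated panes lie on a higher curve.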